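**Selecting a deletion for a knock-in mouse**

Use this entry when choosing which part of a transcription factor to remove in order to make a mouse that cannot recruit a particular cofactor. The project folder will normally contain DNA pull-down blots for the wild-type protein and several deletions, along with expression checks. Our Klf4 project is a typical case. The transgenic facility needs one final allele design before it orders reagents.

These blots come from co-transfected cell lysates that are sampled for input and then rotated with beads for hours. A deletion protein degraded during rotation looks well expressed but unable to recruit, and could send us toward the wrong mouse.

1. Confirm candidates with fresh MG-132 at 20 µg/mL, plus the normal cocktail, in every lysate, control and diluent. Cold and cocktail alone may leave the proteasome active.
2. Include a DMSO-only pilot. The practice has only slender support, from an Oct4 truncation, and may be unnecessary for your factor.
3. Blot bead-containing reactions at both ends of the incubation. Require final/initial signals near one for baits and cofactor, since arithmetic cannot compensate for largely destroyed bait. Otherwise, cut the time or change inhibitors.
4. Use a DNA element on which wild type recruits well, because site configuration affects recruitment.
5. Divide bound cofactor by its own input and subtract the cofactor-only ratio, because constructs can shift cofactor levels.
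6. Submit an allele only if its defect persists at similar bait recovery.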